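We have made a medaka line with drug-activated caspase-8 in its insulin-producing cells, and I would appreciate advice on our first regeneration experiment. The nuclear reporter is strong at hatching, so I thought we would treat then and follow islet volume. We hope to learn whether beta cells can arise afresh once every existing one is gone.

Choose the age by when beta cell proliferation drops. A bright but rapidly growing islet may contain immature cells that express the caspase only after washout, then multiply and mimic regeneration from progenitors.

Give untreated fish 48-hour EdU labels at successive ages, find the decline, and pilot ablation on either side. This comparison matters because the rule comes from zebrafish acinar tissue and may not transfer. Two to four days after washout, reporter-positive nuclei, especially EdU-positive ones, should be nearly absent. If dividing survivors are common, try a later start before raising the dose.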